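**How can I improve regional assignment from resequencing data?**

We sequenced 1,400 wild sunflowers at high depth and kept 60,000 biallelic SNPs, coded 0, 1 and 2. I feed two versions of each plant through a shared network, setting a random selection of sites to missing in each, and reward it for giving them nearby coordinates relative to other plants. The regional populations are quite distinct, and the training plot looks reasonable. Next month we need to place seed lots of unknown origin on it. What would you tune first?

Add random one-allele changes and make them your main augmentation. For each version of a plant in each batch, draw a probability uniformly between 0 and 0.99. Alter every site with that probability, sending 0 and 2 to 1, and sending 1 to 0 or 2 on a coin toss. Give the network no indication of which sites changed. Then apply your missing-site step at an independently drawn rate.

Those rates far exceed any believable sequencing error, but they aren't meant to simulate your sequencer. Setting sites to missing announces the damage and leaves everything else exact. The network may therefore pair versions by a plant's private combination of calls, which helps little with a new seed lot. That explanation is untested, but with distinct populations, masking alone can cost you around four times as many wrong assignments. Don't expect extra masking to close the gap.

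The size of the benefit is uncertain for your architecture. Train with and without allele changes from several random initializations, and assign withheld plants by their three nearest training neighbors.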